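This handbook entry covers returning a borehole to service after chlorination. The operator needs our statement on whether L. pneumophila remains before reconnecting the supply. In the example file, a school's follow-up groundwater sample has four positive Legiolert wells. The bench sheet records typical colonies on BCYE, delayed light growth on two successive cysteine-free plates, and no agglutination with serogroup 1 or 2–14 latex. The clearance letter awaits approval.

The growth without cysteine is delayed and light, while the colonies look typical. Some L. pneumophila behave this way and are also latex-negative.

1. Hold the letter and record presumptive L. pneumophila, because both routine tests can reject one genuine isolate.
2. Obtain mip qPCR or duplicate MALDI-MS with at least one score above 2.00, because appearance cannot establish identity.
3. Report that the organism remains if either identifies it, since neither depends on those traits.
4. Dismiss the tray only after the other positive wells also fail identification, because one well can mislead.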